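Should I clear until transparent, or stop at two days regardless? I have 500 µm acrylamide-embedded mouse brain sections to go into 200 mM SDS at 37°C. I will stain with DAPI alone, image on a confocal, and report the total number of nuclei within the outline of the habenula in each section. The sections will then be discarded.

**Best answer:** Swelling is the usual worry, but it changes density and leaves your total within an anatomical outline alone.

An open-ended treatment does raise another question, since processing can overshoot and spoil the thing being detected. With these sections and this bath, antibody labeling can be best at one to two days and shallower by three, probably from epitope damage. Experience varies between labs, so people using antibodies should check each one's depth profile.

That problem needs an antibody that depends on an intact epitope. Your only stain binds DNA, and the tissue has no later use. Clear until you can see through the sections, wash for a day in PBS with 0.2% Triton X-100, then stain and count as usual.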